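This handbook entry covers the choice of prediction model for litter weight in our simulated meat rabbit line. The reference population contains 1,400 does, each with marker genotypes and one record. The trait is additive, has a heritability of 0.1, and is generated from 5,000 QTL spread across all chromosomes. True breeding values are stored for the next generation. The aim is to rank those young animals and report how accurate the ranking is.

Use GBLUP as usual. A tuned random forest can outperform it when roughly 50 QTL control a trait, especially with 1,000–2,000 records and low heritability, because trees can focus on a few large loci. This trait has 5,000 QTL, so that opportunity is absent.

1. Filter markers for quality and build the genomic relationship matrix from reference animals and candidates together. These relationships carry information to animals without records.
2. Estimate variance components and fit GBLUP to the reference records. Equal prior variance across markers suits a trait made of thousands of small effects.
3. Predict the next generation and correlate predictions with true breeding values. This measures accuracy in the animals actually being selected.
4. Regress true on predicted values. A slope near one shows that the predictions are properly scaled.
5. Repeat over about 20 replicates and report mean accuracy with its standard error, since single runs are noisy.

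No forest comparison is needed. Few records and low heritability do not by themselves give trees an advantage, and forest accuracy declines as QTL multiply.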